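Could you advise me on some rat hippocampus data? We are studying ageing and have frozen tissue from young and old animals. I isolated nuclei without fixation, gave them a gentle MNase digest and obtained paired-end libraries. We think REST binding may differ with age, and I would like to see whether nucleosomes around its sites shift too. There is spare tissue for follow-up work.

Your most important decision is which fragment lengths to call nucleosomal. An occupied REST site can leave pieces around 122–137 bp, with some running longer. Under a standard 130–200 bp filter, a binding difference could masquerade as an age-related nucleosome change.

I would make two tracks. Use 162–188 bp for the neighbouring nucleosomes, which often keep their linkers in gentle digests, and 122–137 bp for the centre. Drop everything between, including the familiar 147 bp size.

Those numbers may not transfer to brain tissue, and labs have reached conflicting results. In whichever age group binds more REST, graph insert length against midpoint location and make sure the long window clears the cloud over the motif.

Then apply the same limits to comparably digested animals. Bin midpoints at 10 bp, average over three bins and scale each track to its regional mean. Look for a short-fragment peak between long-fragment arrays.

Spend your spare tissue on REST ChIP at both ages and H3 ChIP at two digestion strengths. Wait for those before saying what occupies the centre or that REST has left.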